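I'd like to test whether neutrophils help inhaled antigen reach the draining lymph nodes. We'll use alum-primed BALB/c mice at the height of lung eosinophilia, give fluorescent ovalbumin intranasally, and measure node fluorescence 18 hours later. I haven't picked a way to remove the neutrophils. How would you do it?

You'll be picking out cells by a marker in a heavily altered tissue, where other lineages may wear it and have their activities mistaken for your target's. A Rorc reporter, for instance, inflates counts of innate lymphoid cells because T cells carry it as well.

With the usual antibody, anti-Ly6G clone 1A8, any transport that depends on eosinophils could be booked to neutrophils. It isn't dependably selective in these lungs: many eosinophils can bear Ly6G, which is probably why they also decline.

Use 1A8 against an isotype, but obtain absolute eosinophil counts with a Siglec-F-based gate that ignores Ly6G. If they drop, add anti-CCR3 and its isotype, verifying at least equal eosinophil loss with neutrophils intact. Reduced transport with 1A8 but not anti-CCR3 would then point to neutrophils.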